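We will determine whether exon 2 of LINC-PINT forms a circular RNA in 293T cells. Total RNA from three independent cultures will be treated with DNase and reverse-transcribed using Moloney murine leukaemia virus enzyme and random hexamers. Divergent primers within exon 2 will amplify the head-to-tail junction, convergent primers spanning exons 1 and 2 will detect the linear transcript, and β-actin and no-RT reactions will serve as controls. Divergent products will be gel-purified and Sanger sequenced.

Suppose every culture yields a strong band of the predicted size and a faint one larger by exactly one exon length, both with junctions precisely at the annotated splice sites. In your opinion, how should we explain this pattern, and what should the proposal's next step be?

Divergent primers yield a product when the end of exon 2 is joined to its beginning, as happens in a circle. The first consideration is whether the enzymes could have created that junction, since MMLV reverse transcriptase can switch templates and PCR can generate chimeras. Such events generally occur at short stretches of sequence similarity and have no means of recognising splice sites. To explain these data, they would have to join the annotated donor precisely to the annotated acceptor, in both products and in every culture. That is very unlikely, and the junction is best attributed to splicing in the cells. DNase treatment and clean no-RT reactions would exclude a DNA template.

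The faint band is also expected from a circle. Reverse transcriptase can complete one lap, displace its own cDNA and continue, producing tandem copies of the exon. Primers landing one repeat farther apart then give a product exactly one exon longer. It is faint because these long cDNAs are rarer and amplify less efficiently.

The pattern is best explained by a back-spliced exon 2 circle, with the larger band arising from rolling-circle reverse transcription. The proposal should proceed to the standard confirmation of circularity, comparing RNase R-treated and mock-treated RNA by RT-qPCR. The head-to-tail signal should largely survive, while the linear exon 1–2 transcript and β-actin should fall sharply.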